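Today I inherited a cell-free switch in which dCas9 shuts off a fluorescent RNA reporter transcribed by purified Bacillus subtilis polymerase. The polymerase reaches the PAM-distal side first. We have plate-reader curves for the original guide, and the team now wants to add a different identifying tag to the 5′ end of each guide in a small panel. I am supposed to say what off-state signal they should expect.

Off-state signal comes from templates without dCas9 and from collisions that polymerase wins. Extra dCas9 addresses the first source but does not prevent eviction. In a PAM-distal collision, the advancing enzyme zips the DNA back together and pushes the guide off, 5′ end first. A tag with no pairing partner probably gives that process a head start, so my prediction is a leakier switch.

I will recommend tracking guides by well and leaving them untagged. I cannot assume that all tags would cost the same, since the effects of length and structure are unknown. To lower the background, I will try inverted repeats of five to seven nucleotides that pair with the displaced DNA strand and tie the bubble open.

This reasoning comes from E. coli polymerase, with little evidence on tails, so I must check it with our enzyme. I will compare plain, tagged and bridging guides on one target, keeping reaction time and any Gre factor constant. I will measure occupancy and spontaneous dissociation for each, and confirm passage on a run-off gel.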